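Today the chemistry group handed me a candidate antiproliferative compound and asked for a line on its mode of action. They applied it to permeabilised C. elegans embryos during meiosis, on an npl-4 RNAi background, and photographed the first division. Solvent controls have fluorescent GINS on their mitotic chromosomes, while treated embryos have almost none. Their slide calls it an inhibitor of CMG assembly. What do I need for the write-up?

A compound that let CMG form but stopped it firing could give these same photographs, so I need an earlier view. I'll dose embryos without npl-4 RNAi and follow GINS and histone beside the polar body from the close of meiosis II. Whichever step is blocked, the chromosomes should stay compact longer than in solvent. If GINS sits on them throughout, I'll check for CDC-45 and propose an activation inhibitor. If they carry no GINS, while licensing and nuclear GINS are intact, the chemists can keep their label.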